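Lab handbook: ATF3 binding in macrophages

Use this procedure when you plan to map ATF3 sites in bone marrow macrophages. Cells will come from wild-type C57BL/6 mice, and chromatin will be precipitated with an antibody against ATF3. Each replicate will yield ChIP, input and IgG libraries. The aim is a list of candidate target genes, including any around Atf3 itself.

These mice are wild type, and the antibody recognizes their own protein. Peaks can pile up around a factor's gene when a BAC supplies it, as with fly Atf3, but these cells have no transgene.

1. Call peaks against input, because background coverage varies along the genome.

2. Remove blacklisted regions and peaks also enriched with IgG, since these suggest nonspecific signal.

3. Keep peaks shared by replicates to limit chance calls.

4. Assign genes to all retained peaks, including those around Atf3, because there is no cloned interval to treat separately.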